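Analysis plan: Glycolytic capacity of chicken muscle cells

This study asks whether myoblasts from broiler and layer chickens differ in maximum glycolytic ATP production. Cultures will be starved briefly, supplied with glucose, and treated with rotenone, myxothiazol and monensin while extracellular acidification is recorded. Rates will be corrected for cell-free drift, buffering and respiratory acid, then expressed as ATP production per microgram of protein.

Each preparation will include identically treated glutamine-only and pyruvate-only wells, because these drugs can leave an apparent capacity without sugar that routine corrections miss. We will plan for roughly a sixth of the glucose value, although that figure may not transfer to chicken cells. For each bird type, we will report glucose capacity G, sugar-free apparent capacity B, and B/G. We will calculate G − B within each independent experiment as a sensitivity estimate only, since glucose may alter the background. Differences in capacities or derived indices must hold with and without B.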